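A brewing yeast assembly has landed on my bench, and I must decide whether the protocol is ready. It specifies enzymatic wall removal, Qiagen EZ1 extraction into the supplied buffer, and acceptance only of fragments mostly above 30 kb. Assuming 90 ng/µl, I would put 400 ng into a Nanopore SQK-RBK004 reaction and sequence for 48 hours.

Shearing is the obvious worry, but the fragment requirement covers it. What nobody has specified is how much of the extraction liquid the next enzyme must tolerate. Leftovers can slow a reaction however good its substrate is. In blood plasma, small solutes reduce a protease's cutting, and heavier loading makes matters worse.

My transposase would receive 4.4 µl of eluate. I could get a thin library and wrongly blame the yeast's wall debris.

With bacterial DNA, EZ1 buffer reportedly becomes inhibitory above 2 µl, and sodium azide may be responsible. I suspect that yeast is no exception. I'll change the input to 2 µl plus 5.5 µl of water, or 180 ng. Roughly 125 ng can finish a bacterial chromosome without cleanup, but my genome is larger, so I'll run a bead-cleaned, 400 ng portion under another barcode and compare coverage.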